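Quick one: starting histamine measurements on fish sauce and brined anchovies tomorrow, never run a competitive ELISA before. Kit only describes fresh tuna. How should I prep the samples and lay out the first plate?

Use the tuna extraction for the anchovies, simply dilute the sauce, and make tomorrow's plate a dilution and spike recovery trial. Both foods can contain hundreds of mg/kg histamine, so dilution usually brings them into range while removing salt interference.

1. Drain and blot the anchovies, homogenize at least 50 g, and extract a portion as directed (typically 10 g plus 90 mL water). Centrifuge and sample beneath the fat. Use plastic, since histamine can stick to glass.

2. Weigh 1 g of sauce and make up to 10 mL with the kit's extraction solution. Check that the diluted sample is near neutral pH.

3. Prepare both at the kit's usual final dilution, then a further 5, 25 and 125 times in assay buffer. Include the acylation step if your kit has one.

4. Before extraction, spike a second portion of each with about 200 mg/kg histamine and dilute identically. If using the dihydrochloride, weigh 1.66 mg per mg of histamine.

5. Run duplicates in six strips. Put standards, including zero, and kit controls in columns 1 and 2. Use columns 3 and 4 for sauce and 5 and 6 for anchovy, with unspiked dilutions in rows A to D and spiked in E to H.

6. Bring reagents to room temperature and use a multichannel pipette, keeping the same order and pace throughout, because timing differences cause drift.

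More histamine gives less color, so the zero should be darkest. Use the kit's fit or a four-parameter logistic, and trust readings between about 20 and 80% of the zero signal. Check whether the standards already account for the tuna dilution before multiplying back.

For future runs, choose a dilution that agrees with its neighbor within 20% and gives 80 to 120% recovery. If none does, try standards in matching salt, or use an enzymatic kit or HPLC. Freeze spare aliquots immediately, since histamine can keep forming.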